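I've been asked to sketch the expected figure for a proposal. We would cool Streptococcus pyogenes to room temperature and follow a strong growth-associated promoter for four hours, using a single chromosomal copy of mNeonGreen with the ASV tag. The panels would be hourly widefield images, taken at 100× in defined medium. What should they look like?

I'm tempted to draw bright cells fading to black, but that assumes a trade-off from E. coli carries over. Quick clearance is paid for in starting signal, and the price can change with the host. My first panel is where I would pay it, leaving nothing to fade and no way to see a response.

In S. pyogenes, ASV makes this single-copy reporter almost invisible by widefield, though why is unknown. An honest sketch would be five nearly blank panels.

I'll propose the species' own ssrA tag with an LDD ending instead. Often called non-degradable, it keeps cells visible while losing around half the signal within three hours of a translation block. I'll draw gradual dimming, and include a promoterless control. Since cooling may slow decay, I'll also plan a translation block at room temperature to calibrate it.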